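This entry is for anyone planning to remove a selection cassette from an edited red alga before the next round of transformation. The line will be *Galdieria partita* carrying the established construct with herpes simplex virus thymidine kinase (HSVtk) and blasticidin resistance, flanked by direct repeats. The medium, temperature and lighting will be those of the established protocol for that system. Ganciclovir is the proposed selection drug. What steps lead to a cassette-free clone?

Select with ganciclovir at the concentration given in the established *Galdieria partita* protocol. It works in this species with this construct under these conditions.

Ganciclovir does fail in a relative, haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 carrying HSVtk fused to the chloramphenicol resistance enzyme CAT. There it barely slows growth, and 5-fluoro-2′-deoxyuridine is used in its place. Whether the host, the construct or the conditions account for that failure, your work uses the proven *Galdieria* version of all three. No drug comparison is needed.

1. Take the ganciclovir dose and incubation time from the established protocol. Those settings belong to the system in which the selection is known to work.
2. Start from your verified transformant and grow it without blasticidin. Recombination between the repeats removes the resistance gene along with HSVtk, so the antibiotic would kill the cells you want.
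3. Transfer the cells to the protocol's medium containing ganciclovir, again without blasticidin. HSVtk makes the drug toxic to cells that keep the cassette, which allows those that have lost it to take over.
4. Incubate for the full specified period at the usual temperature and lighting. Cassette-free cells begin as a small part of the population and need time to multiply.
5. Isolate single clones from the surviving growth. A bulk culture can contain several genotypes and would make an uncertain parent for the next edit.
6. Perform the routine PCR genotyping of the edited locus, with the starting transformant alongside. Look for the product expected after excision and the absence of the cassette, since a cell can also survive by inactivating the kinase.
7. Expand a confirmed clone and preserve a stock. This gives you a clean starting point if the next transformation has to be repeated.

Use that clone for the next round, with blasticidin selection as usual.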